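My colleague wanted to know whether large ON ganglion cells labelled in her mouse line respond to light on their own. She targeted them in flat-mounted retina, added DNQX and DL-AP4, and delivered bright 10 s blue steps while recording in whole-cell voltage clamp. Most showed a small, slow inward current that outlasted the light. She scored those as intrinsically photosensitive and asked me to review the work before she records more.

An extracellular electrode detects melanopsin only when it changes spiking, and a weak melanopsin current may produce no spikes once synaptic drive is removed. That is why array surveys using blockade alone can miss most ipRGCs, and why they benefit from also accepting cells identified before drugs with cone-matched, rod-saturating spectra.

These recordings, however, were made in voltage clamp. The current is measured directly, whether or not it could have fired the cell, so spike threshold hides nothing. Blockade is the right test, and a spectral classifier would not strengthen a claim of intrinsic photosensitivity. She should continue with the usual routine.

1. Dark-adapt the retina and locate cells with as little excitation light as possible.
2. Hold each cell near the chloride reversal potential, and monitor series resistance and holding current. Exclude unstable recordings by criteria set in advance.
3. Wash in the blockers and confirm that fast synaptic responses to brief flashes have gone. If any remain, complete the block before scoring the cell.
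4. Repeat the blue step several times, letting the current return to baseline between presentations.
5. Average the traces and compare the current late in the step with the preceding baseline. Require a reproducible inward shift that exceeds fluctuations in equally long dark records. A gradual rise and slow recovery are what melanopsin should produce.
6. Report the number of responsive cells out of those tested for each animal, along with amplitudes. Describe the others as having no detectable intrinsic current.

Laboratories differ in how readily they detect weak responses under blockade, so she should check her own detection floor by putting the dark records through the same scoring, and by testing comparable melanopsin-knockout cells if available. Her reading of the slow currents is sound, and she can collect the remaining cells with the same design.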